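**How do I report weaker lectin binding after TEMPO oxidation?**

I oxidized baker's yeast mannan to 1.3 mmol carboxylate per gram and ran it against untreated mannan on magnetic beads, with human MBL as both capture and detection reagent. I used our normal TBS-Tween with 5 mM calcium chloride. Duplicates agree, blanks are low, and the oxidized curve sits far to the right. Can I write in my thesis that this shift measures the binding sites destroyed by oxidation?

**Best answer:** That sentence would probably overstate the damage. Human MBL can underreport carboxylated mannan relative to native mannan at 5 mM calcium. Expect partial recovery at 30 mM and above, with a real gap left over. Having thousands of times more calcium than carboxylate doesn't protect you, because local charge or conformational effects need no bulk depletion.

Repeat both dilution curves in 5, 30 and 100 mM CaCl₂, including that same concentration in the washes and detection mix. Go well below 3 ng/mL so the native curve leaves saturation. Give each buffer its own blank, and check that excess EDTA eliminates binding.

Now divide the oxidized concentration by the native concentration that produces the same blank-subtracted, unsaturated signal. If this ratio shrinks while the native curve doesn't move, your buffer contributed to the shift. Quote the ratio at the lowest calcium level where it flattens out, testing more levels if necessary, and show them all.

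Call the remainder "loss not reversed by calcium." A sandwich signal mixes capture with detection, so it cannot count sites.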